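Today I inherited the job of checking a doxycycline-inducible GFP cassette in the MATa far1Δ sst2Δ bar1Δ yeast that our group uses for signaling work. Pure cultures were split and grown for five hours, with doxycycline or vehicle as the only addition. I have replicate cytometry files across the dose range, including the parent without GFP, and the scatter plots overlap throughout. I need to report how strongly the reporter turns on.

Before taking ratios in this background, I should think about whether the treatment could brighten cells regardless of promoter. That happens when the mating pathway is activated. Sensitized cells shmoo and can gain three to four times as much reporter, even without FAR1, and a promoter claim then needs side scatter normalization and constitutive comparisons.

These cultures received only doxycycline or vehicle. There is no alpha-factor and no mating partner to supply it, and doxycycline acts through the cassette's own regulator. The deletions make the cells sensitive to pheromone, but they are shared by both halves of each culture. The overlapping scatter also fits with unchanged morphology. I have no pheromone-driven increase to remove, so the ordinary calculation is appropriate.

I'll apply the same single-cell gate throughout, subtract the parent's autofluorescence at each dose, and divide each treated value by its paired vehicle value. After checking that the uninduced signal is far enough above background to give a stable denominator, I'll plot fold induction against dose with replicate uncertainty and send it to the group.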